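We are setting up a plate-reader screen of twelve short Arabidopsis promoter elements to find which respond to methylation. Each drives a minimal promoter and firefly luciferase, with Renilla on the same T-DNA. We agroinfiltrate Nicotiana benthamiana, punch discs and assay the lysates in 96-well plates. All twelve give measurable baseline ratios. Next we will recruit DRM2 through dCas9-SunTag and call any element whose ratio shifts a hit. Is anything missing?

Add a TET1 demethylase arm. Leaves may methylate incoming elements themselves, so DRM2 alone could miss real hits. Give every element separate central and terminal guides, and compare discs from the same leaf. Using firefly/Renilla values, calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). Values under one indicate that methylation promotes activity, while values over one indicate repression. How often hosts mask responses is unknown, so confirm by bisulfite sequencing that methylation changed before accepting any negative. Move methyltransferase tests of saturated elements into methylation-free Saccharomyces cerevisiae.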